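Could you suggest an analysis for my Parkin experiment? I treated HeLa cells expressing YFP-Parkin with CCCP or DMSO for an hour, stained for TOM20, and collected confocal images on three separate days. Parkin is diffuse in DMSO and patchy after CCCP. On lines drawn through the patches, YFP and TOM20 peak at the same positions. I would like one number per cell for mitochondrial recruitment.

Measure enrichment within a mitochondrial mask. That approach can miss protein arriving in puncta beside an organelle, but your peaks coincide, so the mask will capture the recruited Parkin and you need no proximity analysis.

Threshold TOM20 to make the mask, and subtract background measured in a cell-free area from the YFP image. For each cell, divide mean YFP inside the mask by mean YFP in the remaining cytoplasm. Average those ratios for each treatment on each day, then compare CCCP with DMSO using the three pairs of means.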